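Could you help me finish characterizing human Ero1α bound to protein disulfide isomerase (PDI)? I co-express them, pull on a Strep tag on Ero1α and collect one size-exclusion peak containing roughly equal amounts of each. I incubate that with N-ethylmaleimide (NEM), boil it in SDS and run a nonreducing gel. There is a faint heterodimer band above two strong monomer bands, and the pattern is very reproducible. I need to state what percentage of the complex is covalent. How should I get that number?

Your NEM goes in while the complex is folded, and PDI has a second cysteine right beside the one that bonds to Ero1α. This resolving cysteine apparently stays buried and unblocked, then breaks the intermolecular bond as the protein unfolds, even with NEM present. A mostly covalent complex can therefore run mostly as monomers, with linkage underestimated severalfold. More NEM or a longer incubation will not fix it. Burial is inferred from trapping and mutagenesis, so test the explanation on your own material.

1. Determine the molar ratio of the partners in your peak on a reducing gel, allowing for their sizes. This measures association whether or not the bond survives.
2. Make PDI Cys400Ala, which lacks the relevant resolving cysteine, and purify its complex identically. This is the most informative control. If Ero1α folds poorly, co-express another isomerase that does not co-purify.
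3. Treat both complexes with 20 mM NEM for 10 minutes at room temperature, add nonreducing SDS buffer and heat at 95°C for 5 minutes. Run equally loaded reduced samples too.
4. Calculate the apparent linked fraction as 1 − (nonreduced monomer intensity ÷ reduced monomer intensity). A wild-type value far below the associated fraction, with a large rise in the mutant, implicates Cys400.
5. Test the other active site separately. Accept only mutant complexes that migrate like the wild-type heterodimer, because the wrong mutation can trap a non-native species.
6. Mutate the suspected linking cysteine of Ero1α. If the protein stays stable but no longer brings PDI along, association probably depends on the disulfide.

Report the wild-type percentage as a lower bound, beside the molar ratio and the mutant percentage. The mutant may stabilize a normally transient bond, so its value is not the exact wild-type occupancy either.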